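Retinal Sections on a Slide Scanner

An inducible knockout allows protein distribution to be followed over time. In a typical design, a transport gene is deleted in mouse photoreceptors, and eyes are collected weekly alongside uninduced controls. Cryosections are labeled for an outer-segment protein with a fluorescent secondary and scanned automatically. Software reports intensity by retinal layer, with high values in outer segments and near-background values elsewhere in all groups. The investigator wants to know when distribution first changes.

A layer that reads as background in controls cannot register a decline at any time point. Meanwhile, stored protein and residual delivery can keep outer segments bright. Scanning more sections will not correct this bias toward finding no change.

The inner segments, through which the protein passes, need more sensitive detection. Follow the primary with biotinylated secondary, avidin-biotin-peroxidase complex prepared without azide, and fluorescent tyramide, washing between them. On control sections, vary antibody concentration and development time until inner segments are distinctly labeled but the reaction has not saturated. Apply that schedule to every time point.

Target-deficient retina tests specificity, while sections lacking primary reveal nonspecific secondary binding and endogenous biotin or peroxidase. Confirm by confocal microscopy that the signal is not glare from neighboring outer segments. Measure those on adjacent, conventionally stained sections.

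Because amplified intensity is nonlinear, report the direction and timing of changes without converting them to protein ratios. The advantage needs checking for each antigen. If an optimized conjugated stain reveals every relevant layer, amplification is unnecessary.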